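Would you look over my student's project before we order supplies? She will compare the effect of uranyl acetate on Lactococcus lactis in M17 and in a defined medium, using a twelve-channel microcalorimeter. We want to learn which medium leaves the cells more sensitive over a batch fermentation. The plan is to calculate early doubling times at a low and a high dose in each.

Have her compare complete fermentations. Uranyl's documented effect in one L. lactis strain comes late: the second heat-flow peak gets smaller and arrives after less total heat, although early doubling hardly changes. Both media could therefore look harmless by her planned measure.

Give each medium its own run. Use nine channels for triplicates of vehicle, low dose and high dose from a shared inoculum, and three for the corresponding cell-free blanks. Stop only when the signals have fallen close to baseline.

After blank subtraction, she should calculate the running total of heat and use it as the horizontal axis for heat flow. Have her tabulate starting slope and each peak's height and position, taking lag from the ordinary time axis. A later change counts if it exceeds the spread among replicates and what the slope would predict.

Acidification may free more uranyl, or the later cells may simply be more vulnerable, and a difference between media would not settle that. Judge sensitivity phase by phase, against each medium's own control.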